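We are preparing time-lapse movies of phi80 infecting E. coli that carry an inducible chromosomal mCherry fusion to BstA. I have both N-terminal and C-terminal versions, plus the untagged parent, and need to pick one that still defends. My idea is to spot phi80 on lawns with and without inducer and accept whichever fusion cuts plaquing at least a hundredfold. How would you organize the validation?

Measure phi80 multiplication in liquid alongside the spots, and judge each fusion against untagged BstA within each assay. Protection from induced BstA in E. coli frequently comes out larger in liquid than on spot plates. Your fixed plate cutoff could reject a useful fusion, and might even reject the untagged protein.

Begin with uninfected growth curves for all three strains, with and without inducer. A fusion that burdens the cell may lower phage output for reasons unrelated to defense, so resolve any slowdown first.

For the infections, raise three separate cultures of each strain in LB to OD600 0.4. With phi80, grow them to that density instead of simply diluting an overnight culture to it. Put 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 into the infection mixtures and your lawns alike.

Divide each culture into induced and mock-induced portions, and hold them at 37°C for 15 minutes. Transfer 0.2 mL of each to a tube, add phi80 to a final 100–1000 PFU/mL, and titer the inoculum so that you know the true input. Move the tubes to 30°C, the temperature to use for this phage, and shake them for 2–4 hours. Finish by adding 20 μL of chloroform, vortexing and pelleting the debris. Plate dilutions of the supernatant on a phi80-sensitive strain free of the defense.

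For every tube, work out final PFU/mL over input PFU/mL. The factor by which induction lowers this value is that construct's protection. You need substantial, still-rising multiplication in the mock-induced tubes, so retune the dose or incubation if you do not get it. You also need protection from the untagged parent. If it shows none in either assay, choose another phage for the validation.

Record the plate and liquid values together, and make your movies with the fusion that retains protection closest to the parent's, whether or not it clears the hundredfold mark on plates.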